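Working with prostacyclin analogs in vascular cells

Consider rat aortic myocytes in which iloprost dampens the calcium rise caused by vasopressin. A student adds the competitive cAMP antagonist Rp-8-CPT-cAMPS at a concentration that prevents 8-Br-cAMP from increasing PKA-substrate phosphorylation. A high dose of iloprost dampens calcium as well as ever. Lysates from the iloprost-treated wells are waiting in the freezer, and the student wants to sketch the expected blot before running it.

Draw the iloprost bands weaker with the antagonist, but still above basal. Copying the calcium result onto the blot would underestimate inhibition, because each readout has its own reserve. Full calcium control may require just one small pool of saturated PKA. A lysate includes all the other pools, many with little activation to spare. Nor should the bands be erased, since an antagonist that defeats an analog may compete only partly with receptor-generated cAMP.

Test the sketch in five steps.

1. Measure cAMP, phosphorylation and calcium suppression over the same iloprost concentrations. Even if calcium is far more sensitive than cAMP accumulation, the blot's reserve must come from its own curve.

2. Choose iloprost and analog doses that give similar band intensities, then add the antagonist. Fractional inhibition is 1 − (rise above basal with inhibitor)/(rise above basal without it).

3. Repeat with ATP-competitive H89, which may reverse which stimulus looks more vulnerable. Because H89 affects other kinases, also use the inhibitor peptide PKI and an inactive control. Check delivery by blot, as permeant PKI can fail where expression works.

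4. Obtain full calcium curves under each inhibitor. Report the maximum and ΔpIC50, control minus inhibited. The fold shift is 10^ΔpIC50. Expect the antagonist to move the curve a few fold without lowering its plateau, whereas H89 and PKI may lower the plateau.

5. Inhibit adenylyl cyclase at submaximal iloprost doses. If cAMP is well mixed and proportional to dose, leaving a fraction f of synthesis shifts the curve by 1/f. No shift suggests local saturation. Check for resistant cyclase by confirming that cAMP and phosphorylation fall and testing whether a receptor making less cAMP is more vulnerable.

These expectations derive from one cell type, with local cAMP inferred rather than measured. A function with little reserve may follow the blot closely.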